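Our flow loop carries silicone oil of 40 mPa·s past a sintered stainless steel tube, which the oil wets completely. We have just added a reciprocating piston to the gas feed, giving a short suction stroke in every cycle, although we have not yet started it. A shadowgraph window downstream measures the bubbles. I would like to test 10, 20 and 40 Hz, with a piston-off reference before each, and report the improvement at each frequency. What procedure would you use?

Move all the piston-off references to the beginning. In your proposed schedule, only the first would represent an unpulsed tube. Suction probably draws viscous, wetting liquid into the pores and constricts them, leaving steady bubbles smaller by something like a third. Since that can persist for half an hour, or until the tube is dried, your later frequencies would look unfairly weak.

First, fit a clean, dry tube and commission the loop on constant gas flow. Test the piston into a vent with the tube isolated.

Second, hold oil flow and temperature fixed, let bubble size stabilize, and gather every reference image. Make this block about as long as the whole frequency sweep so that it reveals drift.

Third, run the piston. At each frequency, match the mean gas flow at the outlet and wait for a stable size before imaging. Note the order, because one frequency might also influence the next.

Fourth, if the day allows, stop the piston and image periodically for at least an hour. File these images by minutes since stopping, and use none as references or drift corrections.

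Fifth, drain, degrease and dry the test section and tube before repeating, and check that the starting reference comes back. Without that reset, you have one run measured many times.

Using number-mean diameters, the improvement is 1 − O/S, with S from the opening block and O from each frequency. The gap S − O must comfortably exceed the opening trend carried forward. The residual effect is 1 − P/S, with P from the closing block. Superimpose the size distributions, as a residual effect often looks partly pulsed and partly steady. A waiting period is adequate only if it restores both average and shape to within reference scatter.

Evidence is sparse and may not transfer to steel in flowing oil. Add an equally long piston-free run, and intersperse references only after showing that the residual effect is negligible.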